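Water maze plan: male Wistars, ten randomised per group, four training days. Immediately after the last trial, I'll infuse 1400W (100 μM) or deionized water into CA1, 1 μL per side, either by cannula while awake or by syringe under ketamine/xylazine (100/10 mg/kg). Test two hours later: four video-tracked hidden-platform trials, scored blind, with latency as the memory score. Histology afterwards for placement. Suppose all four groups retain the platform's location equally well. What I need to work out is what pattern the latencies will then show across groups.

Let's start with what latency measures: roughly, the distance swum divided by speed, plus any time spent floating or struggling onto the platform. It works as a memory score when the rats are equally alert, warm and able to swim. We've fixed memory as equal, so we need to ask whether all four groups meet those conditions at two hours.

Ketamine/xylazine at 100/10 mg/kg gives very roughly an hour of surgical anaesthesia, with sedation and poor coordination lasting well beyond that, often for hours. Xylazine also slows the heart and impairs temperature regulation, which immersion will aggravate. Our syringe groups will therefore be only recently upright, if that, and fresh from surgery. A one-third drop in speed alone turns a 20-second swim into 30 seconds, and impairment of that size or greater is plausible. Blind scoring won't remove it.

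Could the infusion also affect swimming? We're giving just 100 pmol per side of an iNOS-selective inhibitor locally, so a motor effect is unlikely. Deionized water is hypotonic and may injure some tissue near the tip, but that shouldn't appreciably slow swimming, and it is matched if the drug is dissolved in water too.

So we should expect latencies to split by delivery method. Both awake cannula groups will be fast and similar, while both anaesthetised groups will be slower and more variable, possibly with timeouts. Within each method, 1400W and water should look alike. That would resemble anaesthetic-induced amnesia despite equal retention.

To compare memory, we should infuse everyone awake or delay testing for all groups to at least 24 hours, accepting the changed retention interval. We can check swim speed and visible-platform performance, and score memory from an initial probe trial, since repeated platform trials allow relearning. Rats that are still sedated shouldn't enter the pool, because they could drown.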